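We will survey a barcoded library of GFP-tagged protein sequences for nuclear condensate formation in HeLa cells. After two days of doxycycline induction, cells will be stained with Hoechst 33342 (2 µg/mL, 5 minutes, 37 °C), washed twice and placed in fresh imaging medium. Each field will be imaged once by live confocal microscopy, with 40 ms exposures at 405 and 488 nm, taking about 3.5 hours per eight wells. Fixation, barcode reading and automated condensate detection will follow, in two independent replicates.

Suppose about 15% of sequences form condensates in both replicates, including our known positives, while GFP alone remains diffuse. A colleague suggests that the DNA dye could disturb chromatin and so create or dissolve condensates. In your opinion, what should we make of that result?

I'm picturing one of these cells. It has spent two days accumulating tagged protein, and any condensates have had that time to form. It then meets roughly 3 to 4 µM Hoechst for five warm minutes. Washing removes free dye, but much of the bound dye stays in the DNA minor groove while the cell waits anywhere from minutes to 3.5 hours.

Could that remodel its nucleus? Hoechst can interfere with topoisomerases and transcription, so the suggestion is fair, particularly for chromatin-binding sequences near their condensation threshold. But explaining the result would require widespread, reproducible reorganisation after a brief, ordinary stain. Substantial disturbance is more associated with higher doses, prolonged exposure or repeated illumination. The known positives argue against wholesale dissolution, and diffuse GFP argues against indiscriminate clustering, although neither clears every individual sequence.

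Then I think about light damage. The cell waits essentially in the dark, presumably warm and buffered, and receives one 40 ms exposure per channel. Its image is recorded before a damage response has much time to develop. Fixation and barcode reading come afterwards and cannot alter that image.

I'd therefore accept that about 15% of the sequences form nuclear condensates under these expression conditions, with Hoechst affecting at most a few borderline calls. For reassurance, I'd compare early and late fields at matched expression in the existing data, and image a chromatin-associated hit without dye if it became central to a mechanistic claim. I see no reason to redesign or repeat the screen.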